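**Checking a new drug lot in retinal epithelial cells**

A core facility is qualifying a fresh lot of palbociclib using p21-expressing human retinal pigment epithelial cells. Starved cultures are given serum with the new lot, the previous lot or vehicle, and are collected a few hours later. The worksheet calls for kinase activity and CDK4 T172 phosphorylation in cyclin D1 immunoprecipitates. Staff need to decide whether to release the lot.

**Source of the signal.** The antibody gathers cyclin D1-CDK4 whether or not p21 is attached, and the washes should strip away palbociclib. The reaction thus measures what the collected enzyme can do once freed from the drug. In p21-rich G1 cells most of these complexes start out carrying p21, but after treatment the active ones appear to lack it.

**Likely problem.** A good lot may fail the worksheet. Cyclin D1 precipitates can show no loss of activity or T172 phosphorylation, even as both decrease in p21 precipitates from the same lysate.

**Remedy**

1. Verify a G1 collection time by following DNA labeling after serum addition.
2. Titrate both lots and blot whole lysates for pRb phospho-T826 and total pRb. Base release on comparable suppression of their ratio.
3. Set up parallel p21, cyclin D1 and cyclin D3 pull-downs from each sample. Determine activity and CDK4, cyclin and p21 content.
4. Run two-dimensional gels. For every pull-down, express the most acidic, T172-phosphorylated spot as a share of total CDK4, and express activity per recovered CDK4. Log recovery separately so that shifts between complexes stay visible.

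**Interpretation**

- If cellular phospho-pRb falls but cyclin-associated activity persists, do not discard the lot or increase the concentration on that account.
- If p21-associated activation also falls, count it as support. It cannot identify the drug, because blocking CDK2 or CDK7 does likewise.
- If you doubt the assay's sensitivity, add roscovitine for the entire stimulation. Cyclin-bound T172 phosphorylation should decrease, provided the cells express p21.
- To locate the persistent activity, clear p21 from the lysate and pull down cyclin D1 from the supernatant, where it should remain.

**Scope.** This behavior is known only qualitatively, from one colon carcinoma line. Use the previous lot to confirm it in retinal cells, and revalidate for longer incubations, different inhibitors, low p21 or overexpressed complexes.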